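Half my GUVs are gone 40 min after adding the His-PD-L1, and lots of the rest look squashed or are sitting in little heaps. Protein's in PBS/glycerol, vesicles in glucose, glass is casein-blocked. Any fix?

The likeliest cause is the protein's buffer. Just 1% glycerol adds about 140 mOsm, and that shock, plus any PBS/glucose mismatch, can deflate or burst GUVs. Exchange the PD-L1 into glycerol-free buffer with a spin desalting column, match it to the vesicle interior within about 10 mOsm, and add it gently as no more than a tenth of the volume. Keep the chamber covered against evaporation.

Next is salt, which screens repulsion so that vesicles clump, or spread and rupture on poorly blocked glass. Block with fresh 1 to 2 mg/mL casein for 30 minutes, rinse without letting it dry, and use fewer vesicles. Including about 5 mol% POPG or 1 mol% PEG2000-PE also reduces sticking.

Third, aggregated or excess protein can bridge vesicles, especially if it is a dimeric Fc fusion. Spin the stock at about 16,000 g for 10 minutes and start at 20 to 50 nM. PD-L1 can also bind itself between nickel vesicles, which could explain the heaps, though probably not the losses. If intact vesicles still stick together, dilute them so that fewer touch.

To tell these apart, watch four wells for 40 minutes: untreated, storage buffer alone, osmotically matched PBS, and desalted protein. Damage only with storage buffer means osmotic shock, damage with matched PBS means salt or glass, and damage or clumping only with protein means bridging, overloading or self-binding. If untreated vesicles also vanish, suspect evaporation or blocking.

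If losses persist, coat in a blocked tube, transfer with a cut tip, and add 20 to 30 mol% cholesterol next time.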